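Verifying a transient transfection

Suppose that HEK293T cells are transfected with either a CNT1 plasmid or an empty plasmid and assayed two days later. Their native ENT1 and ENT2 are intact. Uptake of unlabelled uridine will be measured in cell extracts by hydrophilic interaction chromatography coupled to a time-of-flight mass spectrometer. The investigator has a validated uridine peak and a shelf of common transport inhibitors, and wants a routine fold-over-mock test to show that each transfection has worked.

A mass spectrometer measures all the unchanged uridine left in a cell, whether the investigator supplied it or the cell made it. Mock cells therefore have a signal of their own, and the equilibrative transporters are exits as well as entrances.

This is why simply blocking both with dipyridamole can disappoint. The transfected signal may grow while the mock signal grows several-fold, leaving a larger difference but a smaller ratio. Trapping of cellular uridine is a plausible but untested explanation. Evidence is limited to one CNT3 cell system, so check the effect for CNT1 as follows.

1. Prepare 125 mM NaCl, 25 mM HEPES-NaOH (pH 7.4), 5.6 mM glucose, 4.8 mM KCl, and 1.2 mM each of KH₂PO₄, CaCl₂ and MgSO₄.
2. Equilibrate transfected and mock cells, grown on polyornithine-coated 60 mm dishes, in 4 mL buffer for at least 20 minutes at 37 °C.
3. Assign triplicates of each to no inhibitor, 50 nM nitrobenzylthioinosine (NBMPR, which blocks ENT1), or 5 µM dipyridamole. Give every condition its own substrate-free blanks.
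4. Apply 2 mL warm buffer containing the assigned inhibitor and 10 µM uridine for 10 minutes, omitting uridine from the blanks.
5. Wash four times with 4 mL ice-cold buffer and lyse in 1 mL methanol. Measure protein in parallel dishes.
6. Calculate transfected/mock from the protein-normalised signals, and adopt the condition with the widest ratio.

Step 6 matters most. NBMPR is the likeliest choice for uridine, with no inhibitor close behind. Use the blanks for diagnosis, since a rise caused by an inhibitor suggests retention of endogenous uridine. They can make up half the mock signal, so subtracting them destabilises the ratio.

Set the pass threshold from known-good transfections. Compare the inhibitors again whenever the substrate changes, because a foreign nucleoside such as gemcitabine can perform best with dipyridamole.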